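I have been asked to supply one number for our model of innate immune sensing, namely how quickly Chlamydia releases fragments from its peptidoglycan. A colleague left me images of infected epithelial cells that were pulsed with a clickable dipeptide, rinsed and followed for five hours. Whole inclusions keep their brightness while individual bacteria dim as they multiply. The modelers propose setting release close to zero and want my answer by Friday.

I cannot give them zero from these images. Wall label obeys dL/dt = I − kL, and rinsing may not have stopped the incorporation term I. If retained probe keeps feeding the wall, brightness holds near I/k even during rapid breakdown. Taking the dimming as my rate could leave me about tenfold too low, and correcting for growth would only push it toward zero.

I need a new chase with 125 µM MP265, after checking that it prevents labeling when added with the probe. Vehicle and excess D-Ala-D-Ala will run alongside, although competition alone may barely help. I will fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly, and fit background-subtracted inclusion totals to A·exp(−kt) + C.

In spare wells I will lift the block after an hour. Signal returning over the next hour without fresh probe would expose a reservoir. A counterstain, a viability assay and a repeat with A22 will guard against artifacts.

The modelers will get k described as label loss during synthesis arrest. It does not tell them how many fragments reach host sensors.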